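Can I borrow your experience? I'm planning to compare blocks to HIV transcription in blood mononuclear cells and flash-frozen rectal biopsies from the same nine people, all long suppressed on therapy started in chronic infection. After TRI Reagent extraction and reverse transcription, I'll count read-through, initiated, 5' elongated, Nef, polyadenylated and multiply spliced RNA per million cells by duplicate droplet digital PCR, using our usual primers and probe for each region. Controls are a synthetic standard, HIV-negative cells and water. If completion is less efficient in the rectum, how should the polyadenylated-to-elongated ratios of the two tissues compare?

Let's write the ratio on the board: polyadenylated copies over 5' elongated copies, both from the same RNA. The per-million-cells term cancels, so it doesn't matter that a biopsy is largely epithelium and stroma, or that the tissues differ in infected cell frequency. We are left with an index of how many transcripts that got past the early pause have a finished 3' end.

Now we should ask whether the proviruses themselves could mislead us. After treatment begun in chronic infection, most are deleted or hypermutated, and a damaged primer or probe site looks just like a missing transcript. That can shift the absolute ratio, and our synthetic standard won't reveal it. But we are comparing tissues within each person, using the same assays, and blood and gut generally carry related viral populations with broadly similar defects. Both targets also sit in or near the LTRs, which are spared more often than the internal genes. To fake a severalfold difference, the transcribed rectal proviruses would have to lose the 3' target severalfold more often, consistently across donors. An expanded clone might do that in one person, but it is unlikely across nine.

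We should also consider RNA quality, since the polyadenylated assay needs the junction with the tail to survive. Flash freezing and homogenising straight into TRI Reagent should protect it, and short amplicons tolerate moderate fragmentation. Degradation would have to be severe, which an ordinary integrity check would show.

So if completion is less efficient in the rectum, we expect a lower polyadenylated-to-elongated ratio there than in the same person's blood. For illustration, 0.05 in rectum against 0.2 in blood would suggest roughly fourfold poorer completion, assuming similar RNA turnover. We should compare the nine paired ratios, treating any sample with no polyadenylated droplets as an upper bound.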